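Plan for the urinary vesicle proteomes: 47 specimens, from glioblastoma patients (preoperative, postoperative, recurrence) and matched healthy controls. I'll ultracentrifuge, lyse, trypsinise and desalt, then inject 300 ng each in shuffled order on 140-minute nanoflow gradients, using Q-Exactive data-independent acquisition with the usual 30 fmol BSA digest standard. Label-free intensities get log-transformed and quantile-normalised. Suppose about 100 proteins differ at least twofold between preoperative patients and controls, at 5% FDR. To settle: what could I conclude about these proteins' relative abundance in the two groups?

Your comparison sets each peptide against the same peptide in other specimens, so differences in ionisation efficiency largely cancel, and shuffling keeps instrument drift from tracking the groups. The BSA digest monitors performance and needn't calibrate anything. What might fail to cancel is the composition of the 300 ng.

Uromodulin co-pellets with urinary vesicles, and albumin can carry over. If patients had more of either, everything else would be diluted. To halve the other proteins, the contaminant would have to rise from, say, 20% to 60% of the peptide mass across the group. Even then, quantile normalisation would remove most of that shared shift. Weak signals could drop below detection, so check that your hits rest on peptides measured in both groups.

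Normalisation itself assumes broadly similar intensity distributions. It could mislead if much of the proteome moved in one direction, but about 100 changes among the thousand or more proteins typically measured gives little reason to suspect that. The raw distributions will show it if so.

Preoperative patients may also differ in dexamethasone use, fasting or catheterisation. These could readily change some proteins twofold, but they would be explanations for a real difference in the specimens.

You could conclude that these proteins differ in relative abundance between the groups' urinary vesicle preparations, by an estimated twofold or more, with roughly five or fewer false discoveries expected. That describes abundance relative to the rest of the recovered proteome. It doesn't establish the amount excreted per day or that the tumour is the source.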